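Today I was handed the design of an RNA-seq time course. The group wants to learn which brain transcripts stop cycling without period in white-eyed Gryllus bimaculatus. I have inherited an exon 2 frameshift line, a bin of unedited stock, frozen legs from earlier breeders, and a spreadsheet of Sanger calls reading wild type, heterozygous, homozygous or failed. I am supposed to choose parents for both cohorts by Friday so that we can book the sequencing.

My gene list will only be as good as those labels, and a trace describes only the chromosomes that amplified. This strain can carry its own large period deletion spanning exon 2. "Wild type" could therefore mean intact over deleted, "homozygous" could mean edited over deleted, and "failed" could mean deleted twice. Deletion homozygotes act like knockouts, so having them in my control pools could flatten the cycling I want to measure.

The essential job is to establish two copies in every parent. I will work in this order.

1. I will amplify exons 1, 2 and 3 and an unlinked control from virgin candidates of both sexes, and from the failed samples. Repeated absence of exons 2 and 3 from otherwise good DNA points to a homozygous deletion.

2. I will map any gap with amplicons along the gene and confirm it by sequencing cDNA amplified from exon 1 to exon 16. Affected animals will be housed separately as references.

3. I will estimate how many candidates I could lose. Under random mating, q is the square root of the homozygote fraction in the stock, and carriers make up 2q(1−q). If one in a hundred were homozygous, nearly a fifth would be carriers. Seeing no homozygotes in my small sample would clear nobody.

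4. Whatever those gels show, I will measure exon 2 against a single-copy autosomal reference by digital PCR, keeping primers and probe clear of the frameshift. I need a ratio near 1, and will reject animals near 0.5.

5. For apparent edited homozygotes, I will also use the frozen legs to confirm that both parents carried the edit.

6. I will breed single pairs and recheck offspring copy number and rhythms before combining families within each cohort.

The allele has been described in only one colony, and I do not know whether we have it. My dosage assay also needs validating, ideally on offspring of a deletion homozygote and an intact mate. I will book sequencing once the parents pass.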